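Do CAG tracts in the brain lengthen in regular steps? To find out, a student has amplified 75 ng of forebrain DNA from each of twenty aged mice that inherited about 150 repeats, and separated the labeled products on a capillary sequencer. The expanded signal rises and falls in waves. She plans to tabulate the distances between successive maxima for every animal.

Amplify every mouse's DNA in several independent reactions, initially three to five, before measuring any distances. The need follows from counting molecules. A maximum holding share f of N templates, of which fraction e amplifies, starts from Nef molecules, give or take √(Nef). Although N is about 10,000, e is unknown and may be tiny, so chance could raise, erase or displace a maximum. Any gap measured from it inherits that error. Match maxima across reactions, report how often each appears and the standard deviations of its position and height, and calculate spacings only between those that recur.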